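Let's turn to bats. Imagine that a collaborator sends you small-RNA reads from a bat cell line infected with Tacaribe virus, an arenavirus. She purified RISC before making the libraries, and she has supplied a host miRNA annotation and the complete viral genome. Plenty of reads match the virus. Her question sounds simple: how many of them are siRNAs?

You probably want to count everything from 21 to 23 nucleotides. But consider a related virus, LCMV. Its 5′ ends give rise to lots of 20-nucleotide RNAs with an untemplated G in front, and their slightly longer relatives stray into your window. They apparently need little help from Dicer. Won't the RISC purification get rid of them? No, they come along with it.

Does Tacaribe do the same? Evidence from one virus can't tell us, so you look. Align locally, allow up to three soft-clipped bases, and count those bases toward length. List the top reads. Do they start at a segment end with an extra G? Remember that reverse-strand records show a final C instead, and that your reference might already contain the base.

If you find them, give them their own column. Resist chopping off the genome ends, because likely siRNAs gather there as well. Send her the 21-to-23 count per million host miRNA reads, with and without that column. And unless both strands peak around 22, tell her these are only candidates.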